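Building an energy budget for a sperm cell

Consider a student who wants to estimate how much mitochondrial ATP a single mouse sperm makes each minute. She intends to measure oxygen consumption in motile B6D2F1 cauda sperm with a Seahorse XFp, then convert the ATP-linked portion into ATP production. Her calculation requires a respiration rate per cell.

She can omit attachment. Roughly 8 × 10⁶ free sperm per 200 µl give steady respiration and acidification after two cycles.

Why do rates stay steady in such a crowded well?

Oxygen drops during each reading but is fully replenished before the next. That recovery is established, and it plausibly explains the steadiness.

Dividing by the whole load would understate her budget a hundredfold in an even suspension. The divisor is post-run sperm per µl × the chamber's 2 µl. Evenness is assumed, so she should look for settling before mixing to count. If she sees none, and a pilot confirms recovery and steady rates, she should use that divisor.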